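A plant geneticist would naturally assume that if a leaf-bleaching RNA can't move properly between cells, the pale halos around the veins producing it will vanish. Yet mutants with real movement defects can keep their halos, probably because the RNA also travels through sap and less affected channels.

Cell biologists meet this with annexin A2, a surface protein that two proteases clip at almost the same place. Inhibit either, and a similar fragment still appears on the blot, so the inhibited enzyme looks irrelevant.

In each case, two processes leave one visible trace. Now consider a routine validation.

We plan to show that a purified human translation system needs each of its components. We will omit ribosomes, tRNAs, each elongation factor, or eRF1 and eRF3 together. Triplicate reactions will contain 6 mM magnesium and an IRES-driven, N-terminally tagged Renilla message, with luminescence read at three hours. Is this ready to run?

Every omission is judged by one end product, so anything with a stand-in will look dispensable. Nothing replaces ribosomes. But termination, like the inhibited protease, has a rival: given time, a mismatched tRNA can apparently decode the stop codon. Light is our halo, and we might wrongly declare the release factors unnecessary.

Without them, luciferase activity can stay nearly intact, probably because ribosomes read on instead of remaining stalled. Reports are mixed, so find out in your own mixture. Before running, locate the next in-frame stop and the transcript end, and estimate extensions at 0.11 kDa per codon. Then blot part of every reaction for the tag, with and without RNase A. Look for release factor dependence as longer products that resist the nuclease.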